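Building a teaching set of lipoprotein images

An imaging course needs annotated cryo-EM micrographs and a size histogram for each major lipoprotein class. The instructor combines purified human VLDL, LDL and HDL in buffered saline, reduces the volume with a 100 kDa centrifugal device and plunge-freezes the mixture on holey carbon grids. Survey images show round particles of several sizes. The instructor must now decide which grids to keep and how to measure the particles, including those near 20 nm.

This sample can be screened and measured in the ordinary way, with LDL treated as a visible class. Special caution is needed when the material loaded into the device is plasma. Immunoglobulins, fibrinogen and some albumin then stay behind and overlap LDL in projection, leaving VLDL discernible but LDL uncertain. The instructor started with purified lipoproteins in saline, so that protein load is absent. LDL and even HDL can be detected in such mixtures.

1. Select grids with thin vitreous ice and well-separated particles. Require distinct LDL. If it is lacking, examine concentration, ice quality and focus as you normally would.

2. Record a pilot set of aligned direct-detector movies. Reasonable starting values are 0.55 nm pixels, −5 µm defocus and a total exposure near 32 electrons/Å². Increase the magnification if HDL edges are too coarsely sampled for sizing.

3. Count the usable particles per pilot image. Divide the number wanted for each histogram by that yield, and let the scarcest class determine how many images to collect across several squares and grids.

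4. Annotate filled spheres of roughly 30–80 nm as VLDL, particles of 18–25 nm as LDL and those near 10 nm as HDL. Exclude frost, carbon edges and overlapping particles whose boundaries cannot be traced.

5. Measure each diameter in pixels and multiply by the calibrated pixel size. Apply one edge convention throughout, and record both axes for particles that are not round.

6. If picking is automated, compare its output with manually annotated images of this mixture before processing the full set.

7. Plot each class separately and state how many particles were measured. Avoid converting counts to solution concentrations, since some particles adhere to the support.

There is no reason to add a 35 nm size exclusion step. It would deplete the LDL and HDL that the course is meant to show.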